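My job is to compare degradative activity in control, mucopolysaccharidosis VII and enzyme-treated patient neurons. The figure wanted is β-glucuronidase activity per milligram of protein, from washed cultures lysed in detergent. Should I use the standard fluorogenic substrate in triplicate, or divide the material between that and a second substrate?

Relying on one substrate makes me pause, because in living cells its fate reflects its journey as well as its digestion. Patient neurons can degrade EGFR yet retain the coxsackievirus and adenovirus receptor until treated, probably because the two enter differently. A claim about receptor clearance would need both, tested in differentiated cells.

But that selectivity needs a cell that takes up and sorts cargo. Detergent removes those steps, and my substrate meets the enzyme directly in solution. There is no second route for another substrate to sample.

I will use the standard substrate in triplicate, at acidic pH and within the linear range, subtract the blanks, and divide by total protein.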